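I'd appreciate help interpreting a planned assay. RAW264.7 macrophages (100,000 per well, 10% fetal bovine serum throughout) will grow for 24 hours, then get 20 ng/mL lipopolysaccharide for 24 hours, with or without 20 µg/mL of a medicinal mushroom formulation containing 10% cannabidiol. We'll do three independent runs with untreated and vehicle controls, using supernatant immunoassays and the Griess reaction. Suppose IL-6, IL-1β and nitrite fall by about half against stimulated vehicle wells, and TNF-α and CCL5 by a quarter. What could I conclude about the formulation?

Since all five readouts fall, it is worth asking whether you would simply have fewer working cells. Your dose supplies 2 µg/mL cannabidiol, about 6 µM, which these cells generally tolerate in 10% serum, where much of it is protein-bound. The remaining 18 µg/mL is also a modest dose of mushroom material. Toxicity would need to remove roughly a quarter to a half of the cells to explain your figures, which is unlikely, although a viability reading on the same wells would easily confirm that.

IL-1β needs narrower wording. RAW264.7 cells lack the inflammasome adaptor ASC and release little mature IL-1β, so your signal may be low and include the precursor. Provided it lies within the standard curve, its fall counts as less immunoreactive IL-1β, without demonstrating inflammasome inhibition. The other four readouts are unaffected by this.

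You could reasonably conclude that, at 20 µg/mL, the formulation partially suppresses the lipopolysaccharide-induced inflammatory response of these macrophages beyond any vehicle effect, with larger reductions in IL-6, IL-1β and nitrite than in TNF-α and CCL5. That applies to the whole formulation in culture, and leaves the active ingredient and mechanism open.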